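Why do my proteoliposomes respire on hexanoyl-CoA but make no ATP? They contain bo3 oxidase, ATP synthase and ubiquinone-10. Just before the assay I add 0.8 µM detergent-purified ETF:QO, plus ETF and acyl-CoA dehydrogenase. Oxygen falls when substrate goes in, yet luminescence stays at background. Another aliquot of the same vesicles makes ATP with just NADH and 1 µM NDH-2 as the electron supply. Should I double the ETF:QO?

More would probably make things worse. ETF:QO added to completed vesicles can impair ATP synthesis at around 0.5 µM and above while still delivering electrons. Proton leak is the likely cause, though it is unproven. Your positive control misses this because it contains no ETF:QO, and vesicles can tolerate NDH-2 at a dose where ETF:QO does harm.

To check, titrate ETF:QO from zero to 1 µM into that NADH reaction. Falling ATP output will reveal your own limit, which may vary with lipids and detergent load.

The remedy is to reconstitute all three membrane enzymes together. Hold 400 µL of quinone-containing liposomes (10 mg/mL) in 0.5% cholate on ice for 10 minutes. Mix in roughly 200 µg ATP synthase, then 35 µg bo3, then 120 µg ETF:QO. Make up to 500 µL and wait 15 minutes at 4 °C. Only then remove the cholate on a cold desalting column. Spin for an hour at 100,000 × g and resuspend in 200 µL.

Verify that NADH-driven output is preserved, then try 5 mM hexanoyl-CoA with and without gramicidin. The difference is your signal.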